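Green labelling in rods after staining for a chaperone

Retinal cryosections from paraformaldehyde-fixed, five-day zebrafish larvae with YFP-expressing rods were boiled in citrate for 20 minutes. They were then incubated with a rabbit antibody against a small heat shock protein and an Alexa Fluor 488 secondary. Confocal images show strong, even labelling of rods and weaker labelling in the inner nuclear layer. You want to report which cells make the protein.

Repeat the stain with a far-red secondary, such as Alexa Fluor 647, and leave the green channel to YFP. Boiling in citrate can quench GFP, but rod YFP can withstand both boiling and lithium borohydride bleaching, as can DsRed. Your entire rod signal could therefore be reporter. Its evenness is no help, because cytosolic YFP fills a cell just as a cytoplasmic chaperone would.

Results differ between laboratories, so check your line alongside the repeat.

1. Image unstained transgenic sections before and after the same boil, at your staining exposure.
2. Compare them with a boiled non-transgenic sibling, which shows the autofluorescence.
3. Use 488 dyes again only if the transgenic rods fall to that background.

For now, record rod expression as undetermined. Accept it if rods label in far-red, or in non-transgenic siblings, and the label disappears without the primary. Include a no-primary slide from the YFP line, since wild-type tissue cannot reveal surviving reporter. The inner nuclear layer signal may be real if those cells lack YFP and the antibody is validated.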